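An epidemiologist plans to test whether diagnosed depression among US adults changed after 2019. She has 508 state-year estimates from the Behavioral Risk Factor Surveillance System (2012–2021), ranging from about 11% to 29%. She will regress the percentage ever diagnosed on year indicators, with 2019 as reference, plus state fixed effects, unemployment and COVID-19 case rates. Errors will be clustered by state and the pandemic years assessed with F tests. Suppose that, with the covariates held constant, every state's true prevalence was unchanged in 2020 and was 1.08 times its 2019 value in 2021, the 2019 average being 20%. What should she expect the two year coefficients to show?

I first want to check whether the model suits this outcome. Linear fixed-effects regression was built for continuous measurements in which a shared influence adds about the same amount to every unit. Here I have bounded percentages and a change that multiplies each state's baseline. Values of 11% to 29% are comfortably away from the bounds, but the additivity assumption is not strictly met, so I need to see how much that costs.

In 2020 it costs nothing, since no change is zero on either scale. In 2021, a state starting at 11% gains about 0.9 percentage points, one at 20% gains 1.6, and one at 29% gains about 2.3. With a nearly complete panel, the year coefficient essentially averages those gains, giving 0.08 times 20, or 1.6. The departures, at most about 0.7 points either way, go mostly into the residuals, and clustered errors accommodate their unequal variance. They could leak into a covariate that tracks baseline prevalence, but they are small and that correlation would have to be strong to matter much. Scale would be more important if she were comparing gains between groups with different baselines.

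I also wonder about COVID-19 case rates, which are zero before 2020 and therefore overlap heavily with the pandemic indicators. Their slope is estimated from differences between states within those years, so the model can separate them, at some cost in precision. Because the supposed changes already hold the covariates constant, this widens the intervals without changing the target.

I would expect a 2020 coefficient near zero and a 2021 coefficient near +1.6 percentage points, equivalent to an 8% relative rise over 2019. The F tests should generally find no change for 2020, while detecting the 2021 rise will depend on its clustered standard error. Modelling raw percentages is adequate for this question.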